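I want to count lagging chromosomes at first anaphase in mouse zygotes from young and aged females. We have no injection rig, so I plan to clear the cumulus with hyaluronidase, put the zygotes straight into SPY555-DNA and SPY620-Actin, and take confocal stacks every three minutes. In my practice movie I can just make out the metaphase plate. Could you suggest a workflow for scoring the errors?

A laggard appears in a movie only when a single chromosome carries enough dye to stand above background. Your whole plate is barely visible, and hyaluronidase leaves the zona pellucida on. Small as these dyes are, removing the zona first reportedly strengthens zygote labeling greatly. Extra laser power could disturb the division you are scoring.

For both ages, watch a few zygotes at a time in acid Tyrode's, retrieve them as the zona dissolves, and wash immediately through several KSOM drops. Stain for 1.5 hours in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, at 37°C in humidified 5% CO₂. Mount in both dyes at 1:1,500, then add oil.

Choose exposure afresh on these embryos, since your practice settings may saturate the plate. The reported gain is qualitative and from one laboratory, so check it against intact siblings at identical, unsaturated settings. Check division timing against unstained controls with and without zonae. Then score blind to age, dividing anaphases with laggards by all scorable anaphases.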